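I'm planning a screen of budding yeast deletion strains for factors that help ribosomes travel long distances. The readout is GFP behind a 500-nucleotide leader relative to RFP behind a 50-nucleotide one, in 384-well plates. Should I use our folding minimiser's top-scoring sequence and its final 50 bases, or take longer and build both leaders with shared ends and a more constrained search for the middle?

Think about what else distinguishes the two reporters. The winner of a single-minded search is often compositionally extreme, and the full version holds many more of its quirks than a fragment does. A screen responds to every such difference, whichever one you meant to study.

Minimising folding can multiply short cytosine-rich motifs that reportedly repress initiation in yeast. Your long reporter would probably be dim partly for that reason, and its different cap end might recruit ribosomes differently. Mutants that alter either response would then enter your hit list as distance factors.

Take the slower option, so that motif load can't stand in for length. Give both leaders the same first 45 nucleotides and start codon context. Prohibit known repressive motifs and upstream start codons everywhere, then minimise pairing in the context of each whole mRNA. The remaining length penalty may be only about twofold, a thinly supported benchmark, so check that your plate assay can resolve modest changes. Finally, retest hits with an independently designed long leader that obeys the same exclusions.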